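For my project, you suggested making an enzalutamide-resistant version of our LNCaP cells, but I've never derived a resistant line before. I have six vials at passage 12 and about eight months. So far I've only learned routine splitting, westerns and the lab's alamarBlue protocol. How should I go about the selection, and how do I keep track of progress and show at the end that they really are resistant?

I'd raise the enzalutamide stepwise to 10 µM in your normal RPMI with 10% FBS, allowing about six months for selection and two for validation. Stripped serum would also select for androgen independence, which is a different model. First thaw one vial, test for mycoplasma, confirm identity by STR and bank ten more. Run a baseline six-day dose response from 0.03 to 30 µM, refreshing the drug halfway and reading cell counts or DNA content.

Start two independent T75 flasks at 1 µM, plus a matched DMSO flask that you carry throughout, because LNCaP changes with passage alone. Keep DMSO at 0.1% or below and replace medium and drug twice weekly. Move through 2.5, 5 and 10 µM whenever growth has been steady for two or three passages, often every four to six weeks, and freeze vials at each step. Starting directly at 10 µM also works and is simpler, but brings a longer stall.

Expect some weeks with little growth. Keep feeding, split no harder than 1:2 or 1:3, and pipette gently, as LNCaP detaches easily and dislikes being sparse. If a flask keeps declining, drop back one dose.

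Track progress by counting cells at every split and plotting cumulative doublings. Repeat the dose response monthly alongside the DMSO line, after a few days off drug. Stay with counts or DNA for these, because enzalutamide can raise the alamarBlue signal per cell and make sensitive cells look resistant. That can happen in stripped serum and is less certain in full serum. Before relying on alamarBlue, check it against counts at every dose in both lines, since selection can also change the signal per cell. Poly-D-lysine coating will help keep cells on the plates.

Your best final evidence is sustained growth in 10 µM while the matched control slows markedly, shown by counts in three independent experiments. Add the shifted dose response, using area under the curve if you cannot reach an IC50. Retest after a month off drug to establish stability, and repeat STR and mycoplasma testing. Blot for AR, PSA and glucocorticoid receptor to explore the mechanism, remembering that resistant LNCaP often lacks AR-V7. If selection has stalled by month four, request an established resistant line such as MR49F with its control.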